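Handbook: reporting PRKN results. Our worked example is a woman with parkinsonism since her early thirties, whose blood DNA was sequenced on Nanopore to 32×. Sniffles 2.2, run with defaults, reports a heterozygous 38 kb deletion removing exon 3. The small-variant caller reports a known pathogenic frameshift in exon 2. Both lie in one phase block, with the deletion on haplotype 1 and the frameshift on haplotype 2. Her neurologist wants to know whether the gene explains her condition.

A lone deletion call in a recessive gene can mislead, because Sniffles filters events over 50 kb by coverage and may discard a larger one on the other chromosome. That matters when one allele appears normal and the person is about to be labelled a carrier. This patient already has a pathogenic variant on each haplotype, so follow the ordinary reporting procedure.

1. Inspect the reads crossing the deletion junction. Several independent, well-mapped reads should agree on the breakpoints, since a single chimeric read can imitate a rearrangement.

2. Inspect the frameshift. Look for support on both strands and note any adjacent homopolymer, where Nanopore indel errors are common.

3. Review the haplotype assignments. Junction reads should fall in one group and frameshift reads in the other, with well-supported heterozygous sites linking them. Haplotype numbers are comparable only within a phase block, a condition met here.

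4. Annotate both variants on the same transcript and classify them by the usual criteria. Use the junction reads for the deletion coordinates, because they resolve the ends most precisely.

5. Obtain whatever confirmation the laboratory normally requires, such as junction PCR and Sanger sequencing of the frameshift. This guards against errors specific to the sequencing platform.

6. Report compound heterozygosity consistent with PRKN-related parkinsonism. State that phase came from the reads, so that the neurologist knows the basis for placing the variants in trans.

There is no missing second allele to recover, so this report does not need a rerun with permissive coverage filters or a referral for optical mapping.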